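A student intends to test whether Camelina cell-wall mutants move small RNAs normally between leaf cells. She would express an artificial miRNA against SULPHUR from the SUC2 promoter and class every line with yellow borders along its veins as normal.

**How do the borders arise?** The miRNA spreads from companion cells and bleaches neighbouring tissue.

**Do they prove normal movement?** No. In Arabidopsis, *pmr5* and *pmr6* keep clear, smaller borders despite impaired movement. Whether Camelina does likewise is unproven.

**What should she do?** She should start with epidermal ATML1-driven expression, check that parental blades bleach, and seek partial regreening. Before rejecting a line with less miRNA, she should divide its mesophyll level by its epidermal level, and keep it if that ratio is below the parent's.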